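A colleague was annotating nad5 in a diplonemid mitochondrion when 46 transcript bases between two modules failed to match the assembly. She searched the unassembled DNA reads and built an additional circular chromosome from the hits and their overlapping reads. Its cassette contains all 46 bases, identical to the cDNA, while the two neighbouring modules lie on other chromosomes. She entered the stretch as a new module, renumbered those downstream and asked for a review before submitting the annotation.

The new module should stand. An unmatched stretch in a diplonemid transcript can be misleading when the RNA differs from its DNA template. Clusters of A-to-I and C-to-U changes near a module end make an ordinary aligner stop, and the remainder of that module then resembles a separate piece. In such cases, the source is found by extending the neighbours into their flanks with those two substitutions allowed.

Here, however, the whole stretch exists base for base in DNA, in a cassette of its own. An exact match of 46 bases is far beyond what chance would supply, and it leaves no differences for editing to explain. The first search failed simply because the assembly lacked a chromosome. Searching the unassembled reads was the right response, and an editing-tolerant extension is unnecessary for this gap.

She should add the recovered chromosome to the assembly, record the module's coordinates and supporting reads, and submit the annotation with her revised numbering.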